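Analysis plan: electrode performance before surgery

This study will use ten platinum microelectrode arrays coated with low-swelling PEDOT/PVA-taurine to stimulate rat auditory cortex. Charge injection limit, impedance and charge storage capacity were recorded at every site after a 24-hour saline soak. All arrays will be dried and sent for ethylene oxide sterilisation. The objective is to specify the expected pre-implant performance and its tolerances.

Specifications will derive from pulse tests repeated after sterilisation, aeration and complete rehydration, because the initial readings probably overstate deliverable charge. Stable storage capacity will not waive retesting, since it can accompany a reduced injection limit.

Using charge-balanced biphasic pulses with 100-microsecond phases, we will increase current until access-corrected cathodic polarisation reaches −0.6 V against Ag/AgCl. Charge per phase divided by geometric area will define the limit. Site values will be averaged within arrays. As existing evidence supports only a likely decline, each array's after-to-before ratio will quantify it.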